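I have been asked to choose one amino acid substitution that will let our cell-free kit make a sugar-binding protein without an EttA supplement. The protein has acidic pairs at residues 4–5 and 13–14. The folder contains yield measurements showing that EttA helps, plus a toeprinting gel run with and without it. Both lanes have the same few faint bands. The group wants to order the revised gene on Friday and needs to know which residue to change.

A toeprint forms when reverse transcriptase runs into a ribosome still sitting on the mRNA. An acidic nascent chain can destabilise the ribosome, which probably leaves before it can be detected. These matching lanes therefore clear neither pair, and I cannot choose a substitution from them.

What I need most is EttA-EQ2, in which both catalytic Walker B glutamates are glutamines. It enters an empty E site and cannot hydrolyse ATP to get out. Some ribosomes will be caught at the start codon, but enough can elongate to be held at the troublesome spot.

1. I will purify EttA and EQ2, keeping the mutant repressed until induction because it stops growth.
2. I will make the native template and a neutralised version for each pair, using asparagine or glutamine.
3. Each template gets buffer, active EttA or EQ2, with protein at 5 µM to begin with. If EQ2 shows only initiation, I will lower it.
4. I will mark every template's start with retapamulin and run ribosome-free controls and sequencing ladders.
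5. I will count 15–16 nucleotides upstream from each toeprint to find its P site.

Since EQ2 inhibits translation itself, a band counts only if neutralisation removes it under the same treatment. One seen with EQ2 but not buffer suggests a captured unstable complex, even if active EttA gives a weaker copy. One seen with buffer and cleared by EttA means a rescued stable stall.

The P site may lie beside the causal residue, so I will test single substitutions in a reporter, looking for good output without EttA. The gene order should wait for that, especially as the support for trapping is qualitative and limited to a few templates. I would also need to detect released peptidyl-tRNA before claiming drop-off.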